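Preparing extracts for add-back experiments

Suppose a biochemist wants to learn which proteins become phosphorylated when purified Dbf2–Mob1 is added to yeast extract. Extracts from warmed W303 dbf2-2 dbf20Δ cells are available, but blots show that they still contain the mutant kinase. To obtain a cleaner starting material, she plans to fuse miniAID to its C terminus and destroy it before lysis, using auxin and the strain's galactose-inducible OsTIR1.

A degron can impair a protein before degradation is ever induced. In dbf2-2 dbf20Δ cells, three C-terminal miniAID repeats are lethal without auxin or galactose, and so is a single repeat. The biochemist should therefore first introduce CDC14-TAB6-1, a dominant allele that partly bypasses Dbf2 by loosening the nucleolar anchoring of Cdc14. She can then add 3×miniAID at 25°C and verify that the dbf2-2 mutations remain. The resulting cells grow well, yet stop proliferating on galactose plus auxin. She should confirm depletion by blotting and make all control extracts from bypass-carrying cells.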